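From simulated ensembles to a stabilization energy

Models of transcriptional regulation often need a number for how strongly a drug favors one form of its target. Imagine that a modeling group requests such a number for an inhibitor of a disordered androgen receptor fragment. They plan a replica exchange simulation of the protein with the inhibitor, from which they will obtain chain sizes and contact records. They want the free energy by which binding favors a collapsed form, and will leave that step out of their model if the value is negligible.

A stabilization energy compares two sets of odds, so it depends on both the reference ensemble and the definition of the state.

The reference matters first. For this fragment, unbound frames have a radius of gyration (Rg) about 1 Å larger than a separate simulation without ligand, known as an apo run. That gap is enough to account for all the apparent compaction, and an energy calculated from those frames would carry it into the regulatory model. The state definition matters because, with some ligands, the compact helical population is about 20 percentage points higher than in apo while mean size is unchanged. Judging by size alone could discard a real effect.

The calculation has five steps.

1. Simulate the protein with and without inhibitor, using the same protocol and similar lengths. A workable choice is REST2 with 16 replicas over solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl.
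2. In the 300 K replica, label frames bound when any protein and ligand heavy atoms lie within 6.0 Å. Compare bound, unbound and apo Rg with blocking errors. If the last two disagree beyond error, report both and try longer runs or independent repeats before claiming a change in size.
3. Score each frame's helicity as Sα = Σ(1 − x⁸)/(1 − x¹²). The sum covers six-residue windows, and x is the Cα RMSD from an ideal helix divided by 1.0 Å.
4. Plot free energy against Rg and Sα. Begin with Sα > 6.0 and Rg < 1.3 nm as the compact helical state, adjust to the apo surface, and apply the same limits to both ensembles.
5. With b and a as the bound and apo fractions in that state, calculate ΔΔG = −RT ln{[b/(1 − b)]/[a/(1 − a)]}. Propagate the blocking errors and repeat at neighboring Sα cutoffs. Negative values indicate stabilization.

Give the modelers this apo-referenced ΔΔG with its error, and have them retain the step when it stays negative beyond error across the cutoffs, even with an unchanged mean Rg.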